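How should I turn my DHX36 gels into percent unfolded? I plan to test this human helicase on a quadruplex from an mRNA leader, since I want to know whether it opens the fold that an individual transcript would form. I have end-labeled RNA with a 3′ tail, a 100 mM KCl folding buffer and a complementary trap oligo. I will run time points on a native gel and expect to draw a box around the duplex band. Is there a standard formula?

Measure every RNA band as a share of its whole lane, and take your answer from the loss of the intramolecular quadruplex band.

G-rich RNA can also assemble into quadruplexes made of several strands, and these give an identical duplex once opened and trapped. With the hepatitis C helicase NS3 and a designed short-loop RNA in potassium, plenty of duplex appears as the several-strand form is depleted, although the intramolecular band does not measurably weaken. A box around the duplex would credit the product to the wrong species. Subtracting a no-enzyme lane doesn't rescue it, since NS3 disrupts more of the several-strand form than trap alone does. That pattern isn't established for DHX36 or your sequence, so let your own lanes decide.

1. Run protein-free folded RNA and a duplex marker to help assign bands. For the model RNA on a 20% native gel, the band assigned as intramolecular runs ahead of duplex and the one assigned as intermolecular runs behind it.

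2. Collect matched time courses with helicase and with trap alone, each including time zero.

3. Add up all the RNA signal in each lane and divide each band by that sum. Leaving out slow bands inflates the duplex fraction.

4. Subtract the intramolecular fraction at each time from its starting value. This is the measurement that matters most.

5. Subtract the corresponding loss with trap alone. Multiply by 100 for net enzyme-dependent intramolecular unfolding as a percentage of total RNA.

6. Compare duplex gained with intramolecular quadruplex lost. If the gain is reproducibly larger, another species is contributing.

If intermolecular material is negligible throughout, duplex / (duplex + intramolecular quadruplex) will serve. Otherwise use the number from step 5, and if the intramolecular band stays level, write "no detectable net intramolecular unfolding," however dark the duplex gets.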